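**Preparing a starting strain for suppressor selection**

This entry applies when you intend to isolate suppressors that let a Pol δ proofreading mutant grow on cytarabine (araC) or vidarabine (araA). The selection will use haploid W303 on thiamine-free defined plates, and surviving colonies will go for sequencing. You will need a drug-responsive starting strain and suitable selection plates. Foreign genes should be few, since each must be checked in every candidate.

1. Integrate human adenosine kinase (ADK) and deoxycytidine kinase (DCK) together at LEU2. They supply the drug activation that yeast lacks. Omit the hENT1 transporter familiar from labelling strains, because the cells already admit enough drug to become sensitive.
2. Derive the proofreading mutant from this integrant and blot both for ADK and DCK. A difference in expression could otherwise pass for a replication phenotype.
3. Supplement the plates for every auxotrophy. Leave out adenine only if the strain makes its own, which standard ade2-1 W303 cannot.
4. Spot threefold dilutions of mutant, parent and untransformed yeast on DMSO and roughly 10–400 μM of each drug, and watch them for five days. Doses from strains that also carry hENT1 and thymidine kinase are not established for this design.
5. If mutant and parent never separate, verify kinase expression, then try hENT1 and titrate again. Its benefit is unproven, so it is held in reserve.
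6. Pour selection plates at a dose that stops the mutant and lets the parent grow, so that suppressors restoring parental tolerance can form colonies.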